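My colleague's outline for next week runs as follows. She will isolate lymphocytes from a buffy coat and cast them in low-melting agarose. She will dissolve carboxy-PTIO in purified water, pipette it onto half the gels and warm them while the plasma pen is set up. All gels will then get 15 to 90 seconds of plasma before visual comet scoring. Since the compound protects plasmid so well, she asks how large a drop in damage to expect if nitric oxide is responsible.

She may see no drop, whatever nitric oxide does. Her pretreatment closely resembles one that itself damages embedded human lymphocytes: carboxy-PTIO from a 1 mM stock in distilled water, left on for 30 minutes at 37 °C, yields scores of about 60% with plasma or without. Because every gel in her outline is exposed, she could mistake that for failure to protect. Not all labs find damage, and some other cells and assays show a reduction, so her own gels must decide.

I would add a positive control and unexposed gels receiving buffer, water or scavenger, with cells, dose, casting and warming kept identical. She should compare these as raw scores, since removing a high baseline would make a flat response look like total rescue. Water scoring above buffer calls for a better vehicle. Scavenger scoring above water means that the reagent adds damage. A smaller dose or briefer incubation is then worth trying, followed by another unexposed control and a plasmid protection check.

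I recommend interpreting protection only once the scavenger-only gels are clean, and listing nitric oxide's role as undetermined until then.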